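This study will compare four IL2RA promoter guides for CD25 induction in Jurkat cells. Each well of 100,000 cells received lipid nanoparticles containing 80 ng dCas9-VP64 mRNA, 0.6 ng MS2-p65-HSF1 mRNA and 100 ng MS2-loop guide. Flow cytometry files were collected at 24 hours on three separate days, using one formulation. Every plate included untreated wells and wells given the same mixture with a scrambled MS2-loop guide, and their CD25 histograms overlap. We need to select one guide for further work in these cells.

Suitability of the data. Guide comparisons with these reagents can mislead when MS2-p65-HSF1 mRNA is plentiful, as in an equal-mass mixture, because the surplus can activate a promoter independently of targeting. Here it makes up only about 0.3% of the RNA, and the matched scrambled wells sit at untreated levels. That background is absent at this dose, so the comparison will proceed on the existing files without further titration.

Primary outcome. We will gate live single cells and set one CD25 threshold per day from the untreated wells. For each guide, we will subtract that plate's scrambled percentage from the guide's percentage of positive cells. Technical replicates will be averaged, and each day will count as one independent replicate.

Selection. We will report each guide's daily values, mean difference and confidence interval. The guide with the largest consistent increase and acceptable viability will go forward. A modest increase will qualify as activity if it is reproducible.

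Scope. The conclusion will apply to this promoter, cell line and formulation. Changing any of them would call for titrating MS2-p65-HSF1 in the new system.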